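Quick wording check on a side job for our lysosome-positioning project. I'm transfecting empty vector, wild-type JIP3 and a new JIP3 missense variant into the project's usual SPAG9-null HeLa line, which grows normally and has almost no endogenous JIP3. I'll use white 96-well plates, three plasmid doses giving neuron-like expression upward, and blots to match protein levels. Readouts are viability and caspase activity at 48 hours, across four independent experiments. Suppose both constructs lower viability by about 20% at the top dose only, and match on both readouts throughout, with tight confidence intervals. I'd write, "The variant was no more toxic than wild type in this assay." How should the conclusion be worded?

Matching results could mean the variant adds no toxicity, but they could also arise from lower variant expression or an insensitive assay. Your blots address the first, and tight intervals across four experiments argue against a sizeable difference hidden by noise. The 20% drop shows that viability can move and leaves plenty of room for a worse effect. Since it occurs with both constructs and only at the top dose, it may simply reflect overexpression burden.

The explanation your controls leave open is that these cells lack something the variant needs to do harm. SPAG9 encodes JIP4, the close paralogue of JIP3. The two overlap in lysosome transport, and JIP3 works as a dimer and may also associate with JIP4. A missense variant could therefore be harmful by trapping normal JIP3 or JIP4 in faulty complexes, or by disrupting the transport they support. Your line has no JIP4 and almost no JIP3, and each construct goes in separately, so there is almost nothing of that kind to interfere with.

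The line's normal growth doesn't remove this concern. It shows that the cells already cope without these proteins, so a variant that abolished their function could leave viability and caspase activity unchanged. A harmless variant and a dominant-negative one could both give your result. The comparison remains informative about toxicity that needs neither partner, but a reader would not infer that limit from "in this assay."

I'd write: "At matched protein levels, the variant was no more toxic than wild type by viability and caspase activity at 48 hours in SPAG9-null (JIP4-deficient) HeLa cells with almost no endogenous JIP3. This design does not test toxicity arising through interference with JIP4 or wild-type JIP3." I'm confident in that narrower claim. Partner-dependent toxicity is an untested risk.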